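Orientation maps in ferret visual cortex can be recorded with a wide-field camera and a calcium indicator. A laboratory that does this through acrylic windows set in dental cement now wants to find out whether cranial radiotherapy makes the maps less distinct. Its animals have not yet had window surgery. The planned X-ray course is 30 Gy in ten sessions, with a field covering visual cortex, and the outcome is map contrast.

Irradiate the ferrets first, implant their windows afterwards, and compare them with a separate unirradiated cohort.

**1. Why give up each ferret's pretreatment map?**

Obtaining it would leave a window in place during treatment, and X-rays can spoil the optical quality of the acrylic and cement assembly. Blur mixes light from neighboring orientation domains, so a healthy map could appear washed out. Sham animals would not reveal the error, because their windows escape exposure.

**2. How is the comparison carried out?**

Assign age-matched ferrets randomly to radiation or anesthesia alone. When the course is over and skin and weight are satisfactory, implant both groups on one schedule. Let them recover, and image at the same intervals. Log brightness, reflectance, and vessel sharpness at fixed settings, correct for hemoglobin absorption, and compare contrast between groups.

**3. Does acrylic's radiation tolerance make this unnecessary?**

No, because bulk material ratings do not describe a cemented implant on a living animal. Still, the damage is poorly documented and its dose threshold is unknown. Showing that exposed and unexposed windows remain optically equivalent in living ferrets throughout follow-up would justify restoring the baseline.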